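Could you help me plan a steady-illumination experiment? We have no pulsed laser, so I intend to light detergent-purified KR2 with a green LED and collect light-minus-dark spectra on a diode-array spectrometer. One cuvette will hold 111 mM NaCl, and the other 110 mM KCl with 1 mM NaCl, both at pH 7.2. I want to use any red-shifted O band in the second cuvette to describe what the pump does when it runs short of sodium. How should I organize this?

Your most useful addition is a cuvette with no potassium. In flash photolysis of detergent-purified KR2 at pH 7.2, O is barely visible in 1 mM NaCl, yet gives a small signal when 110 mM KCl is present too. Your second cuvette could therefore show a response to the replacement salt. That effect is known from flashes, and results differ between labs, so check it with your protein under your LED.

1. Divide one protein stock between two buffers containing 1 mM NaCl and 50 mM Tris-HCl at pH 7.2, one with 110 mM KCl and one without. Count any sodium carried in with the stock. Keep the high-sodium cuvette as your reference.

2. Record difference spectra at the same protein concentration, light intensity and exposure time, and repeat them so that you know the scatter.

3. Subtract the O amplitude without KCl from the amplitude with it. This gives the part of the band that depends on adding KCl. It does not give the reason, since ionic strength changes as well.

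4. To check whether the cation matters, try a cuvette with 110 mM N-methyl-D-glucamine (NMG) chloride in place of KCl, holding sodium, pH, protein and illumination constant. NMG is bulky and is not transported. A reproducibly larger band in KCl would point to a cation-specific effect.

5. To learn what is being pumped, use whole-cell voltage clamp. Express the membrane-targeted version eKR2, because unmodified KR2 gives negligible currents in mammalian cells. The pump moves ions outward, so vary the pipette solution, replacing its sodium with NMG. Neither a visible O band nor a missing one can name the transported ion.

Use the potassium-free cuvette as your low-sodium spectrum, and report the KCl cuvette as a separate condition.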